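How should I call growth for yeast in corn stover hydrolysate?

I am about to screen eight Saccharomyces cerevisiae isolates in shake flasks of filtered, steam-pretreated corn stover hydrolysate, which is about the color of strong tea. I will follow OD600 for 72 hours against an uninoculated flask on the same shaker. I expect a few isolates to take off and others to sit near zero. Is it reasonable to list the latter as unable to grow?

Compare supernatants before you list them. OD600 adds dissolved color to cell scattering, so a culture that loses color can gain cells without its reading rising. Clostridium thermocellum can lighten poplar hydrolysate medium to below its blank, although that rests on negative ODs and noticed fading rather than color data. For yeast in stover, assume neither fading nor a matching blank.

Spin samples from each flat flask and the uninoculated flask, and promptly read the supernatants against water at 600 nm. Matching values mean the flat trace stands.

Where the culture supernatant is lighter, or the trace is negative, the first thing to try is an untested correction drawn from ordinary photometry. At time zero and every later point, read the whole sample against water, spin it clear, and subtract its supernatant reading at the same path length. Do likewise for the uninoculated flask. Count cells to confirm any apparent or borderline rise, since precipitate pellets too.

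Accept the isolates that take off, and list as non-growers only those that stay flat against a matching blank or after correction.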